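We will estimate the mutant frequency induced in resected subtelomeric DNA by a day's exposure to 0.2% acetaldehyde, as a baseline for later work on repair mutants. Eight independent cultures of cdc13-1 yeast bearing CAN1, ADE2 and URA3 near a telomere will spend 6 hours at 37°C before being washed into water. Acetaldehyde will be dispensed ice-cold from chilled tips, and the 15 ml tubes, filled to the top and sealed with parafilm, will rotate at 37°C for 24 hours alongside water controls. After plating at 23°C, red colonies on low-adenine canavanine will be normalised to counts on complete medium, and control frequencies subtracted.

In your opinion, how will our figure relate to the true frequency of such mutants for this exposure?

Let's imagine that our figure comes out too low, although the water controls and viability plates look fine. What could they have missed? Neither measures the dose, and acetaldehyde boils at about 20°C, so our first suspect is evaporation during dispensing or the day at 37°C.

Dispensing is the vulnerable moment, and ice-cold liquid with chilled tips deals with it. Once diluted, acetaldehyde strongly favours the water: at equilibrium, its concentration in air is roughly a hundredth or less of that in solution. Even if we leave a 0.5 ml bubble above 15 ml, it holds well under 0.1% of the dose. To halve the exposure we would need sustained venting or a real leak. A little may pass through the plastic or closure, but a large loss from full, sealed tubes is unlikely, and an occasional bad seal would not affect all eight cultures.

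Working further back, could we lose the single-stranded target? If the cells recapped their telomeres and filled in the resected DNA, we would be treating mostly duplex. But we hold them at 37°C, where Cdc13-1 remains defective, and in water, where growth and DNA synthesis are minimal. A brief wash offers little time for recovery. Resynthesis should mainly follow plating at 23°C, which is when we want lesions to become mutations.

Finally, killing could lower our mutant counts, but dividing by colonies on complete medium accounts for overall survival. Subtracting the water controls then removes the background from resection and the warm incubation.

We should therefore expect our figure to be a fair estimate of the true induced frequency for this exposure, with no substantial understatement from evaporation. We would report it as red, canavanine-resistant mutants, essentially can1 ade2 doubles, per surviving cell, and it is a suitable baseline for the repair mutants.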